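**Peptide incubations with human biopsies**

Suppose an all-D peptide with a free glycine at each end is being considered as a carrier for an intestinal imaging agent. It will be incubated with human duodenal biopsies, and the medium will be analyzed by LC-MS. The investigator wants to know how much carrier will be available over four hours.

Glycine is achiral, so a terminal glycine is identical in a peptide and its mirror image. Although bonds between D-residues resist most mammalian peptidases, such ends may remain vulnerable. All-D larazotide loses them on ischemia-injured pig jejunum ex vivo, lasts only about twice as long as its L counterpart, and gives a different main fragment. Laboratories have reached differing results, and the pattern is not established for other peptides or human tissue.

The carrier therefore needs its own time course. Incubate equal concentrations of its D and L forms with matched biopsies and in medium alone, sampling at 0, 30, 60, 120 and 240 minutes. Measure the parents and products shortened from each end and from both, because the main L product may be a poor guide.

Investigate adsorption or chemical instability if loss occurs in medium alone. Investigate uptake, passage or other cleavages if tissue causes loss without trimmed products. Accept a steady parent as stable for this incubation. If trimmed products replace it, base the contact time on the measured half-life and evaluate several doses.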